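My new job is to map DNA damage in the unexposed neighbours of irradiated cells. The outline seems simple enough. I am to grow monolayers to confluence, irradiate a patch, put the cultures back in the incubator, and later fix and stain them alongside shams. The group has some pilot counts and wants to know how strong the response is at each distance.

Putting them back is the step I need to rethink. If cells renew the signal as they pass it along, carrying them probably dilutes their local messengers and lowers distant damage. My shams would have no such signal to lose.

I will keep cultures warm where they are irradiated, with medium undisturbed, until fixation. Since the evidence is sparse, I will also carry a parallel set and fix it after the same interval. Subtracting each set's own shams, then taking stationary minus carried in a prechosen band, will give my bias. For now, the pilot counts are probably low.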